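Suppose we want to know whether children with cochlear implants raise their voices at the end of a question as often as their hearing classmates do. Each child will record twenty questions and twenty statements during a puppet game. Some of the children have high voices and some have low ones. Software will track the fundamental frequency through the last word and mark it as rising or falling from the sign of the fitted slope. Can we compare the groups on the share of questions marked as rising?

People who call a shallow pitch sweep "up" or "down" answer partly by how high it is overall. With brief harmonic sweeps, children and adults both do it, with implants or without, and implant users often call steep falls "up" as well. If we were measuring how well these children hear such sweeps, we would have them pick the odd one out among sounds covering the same frequencies.

But look at where our labels come from. A program calculates a slope, and nobody listens and chooses a word. Add 50 Hz to every point on a contour and the fitted line moves upward while its slope keeps the same sign. A high voice earns no extra "rising" labels under that rule.

So the ordinary analysis is the right one. Inspect the tracks for octave jumps and unvoiced stretches, as you would with any recording. Work out each child's proportion of rising questions, and treat the child as the unit of analysis. We keep the software's labels and compare the two groups on those proportions.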